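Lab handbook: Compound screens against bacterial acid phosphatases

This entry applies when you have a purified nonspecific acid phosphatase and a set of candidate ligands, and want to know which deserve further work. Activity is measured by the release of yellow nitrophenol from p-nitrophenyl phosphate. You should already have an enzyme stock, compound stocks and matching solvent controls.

1. Assay every candidate at 100 µM in both acetate, pH 5.6, and Tris, pH 8. Screening only at the acidic optimum can hide inhibition or even show stimulation, although evidence for such reversal is limited.
2. Incubate slow reactions longer, within the linear range, because low activity can accompany strong inhibition.
3. Stop 60 µL in 100 µL of 3 M NaOH and read at 405 nm, because colour depends on pH.
4. Divide blank-corrected rates by the solvent control at the same pH. Never average the two ratios, since opposite effects cancel.
5. Keep anything that reproducibly inhibits at either pH.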